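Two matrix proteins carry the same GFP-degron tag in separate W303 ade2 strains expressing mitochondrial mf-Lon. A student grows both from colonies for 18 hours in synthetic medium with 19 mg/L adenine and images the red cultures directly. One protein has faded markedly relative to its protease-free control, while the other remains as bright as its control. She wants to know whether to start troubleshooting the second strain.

**When can growth conditions explain a persistent signal?**

They can when ade2 cells are harvested with adenine still plentiful, because detectable degradation waits for depletion and slower growth.

**Does that explanation fit here?**

No. Both cultures grew undiluted for 18 hours on limited adenine and turned red, so they had reached depletion. The first protein's loss confirms that the conditions were suitable.

**What should she do next?**

She should accept that the second fusion is poorly degraded, keep her culture protocol, and make the usual checks of tag sequence, matrix localisation and protease expression.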